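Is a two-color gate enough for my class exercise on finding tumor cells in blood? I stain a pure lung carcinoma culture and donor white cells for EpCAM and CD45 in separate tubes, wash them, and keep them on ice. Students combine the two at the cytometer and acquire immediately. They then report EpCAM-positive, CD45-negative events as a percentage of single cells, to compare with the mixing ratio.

Yes, that gate is enough. It becomes a problem with patient samples or extended co-culture, where tumor cells can gain CD45 from leukocyte vesicles over hours and get excluded. Your populations are stained and washed apart, then meet cold just before acquisition, so that uptake has no time to occur. Have students remove debris and doublets, set the boundaries using each unmixed tube, and calculate 100 × EpCAM-positive, CD45-negative singlets / all singlets. You need no additional leukocyte markers for this exercise.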